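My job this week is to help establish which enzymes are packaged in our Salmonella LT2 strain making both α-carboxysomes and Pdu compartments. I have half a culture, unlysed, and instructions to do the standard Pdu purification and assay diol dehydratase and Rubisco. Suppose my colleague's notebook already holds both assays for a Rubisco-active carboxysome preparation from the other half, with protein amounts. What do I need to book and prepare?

My first thought is whether a Pdu purification can carry a question this broad. On its own it couldn't. In these cells it brings down diol dehydratase activity with no detectable Rubisco activity, and the carboxysome method has the opposite bias, although the particles are much the same size. If mine were the only sample, I might wrongly decide that Rubisco was left outside the shells.

But the carboxysome side is covered. My colleague's material comes from this very culture, and both enzymes are accounted for in the notebook. My half completes the pair, so dividing it again for another sucrose gradient would only duplicate work.

I'll follow the Pdu protocol as it stands and use the same amount of protein per assay as my colleague. If my sample shows no Rubisco activity, that will be expected, and I'll read it beside the carboxysome figures. I'm booking the centrifuge for one Pdu purification and making up reagents for the two assays.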